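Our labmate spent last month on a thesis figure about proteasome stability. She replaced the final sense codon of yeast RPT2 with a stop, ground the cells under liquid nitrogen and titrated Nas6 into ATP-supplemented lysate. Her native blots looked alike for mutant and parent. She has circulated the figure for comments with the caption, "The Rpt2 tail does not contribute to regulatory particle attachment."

The caption goes beyond what this allele can show. Two residues of the HbYX docking motif remain, and Rpt2 in that state resists Nas6, although the equivalent edit sensitizes Rpt3 or Rpt5. She should move the stop two codons earlier, removing the motif completely, and rerun the titration. Those cells will grow and supply enough 26S. She should watch for a modest loss of doubly capped proteasome accompanied by extra free regulatory particle. Until then, her caption can say only that removing one residue caused no detectable Nas6 sensitivity.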